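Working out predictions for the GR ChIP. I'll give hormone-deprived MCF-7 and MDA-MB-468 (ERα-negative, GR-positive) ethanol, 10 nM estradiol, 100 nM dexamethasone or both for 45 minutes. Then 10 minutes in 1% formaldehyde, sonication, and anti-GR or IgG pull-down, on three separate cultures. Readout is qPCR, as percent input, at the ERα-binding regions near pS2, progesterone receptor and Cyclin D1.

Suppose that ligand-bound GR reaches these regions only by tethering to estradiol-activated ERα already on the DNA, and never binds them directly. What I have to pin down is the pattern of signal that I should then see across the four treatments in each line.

I need two things at once for a signal under this model: dexamethasone to activate GR, and estradiol to put ERα on the DNA. Forty-five minutes is a reasonable time for both.

My first question is whether the fixation suits a tethered protein. Formaldehyde ChIP was developed on proteins such as histones, which are abundant, touch DNA and stay put. Tethered GR has none of those advantages and probably needs a protein-protein crosslink as well as a protein-DNA one. To change my prediction, though, capture would have to fall to IgG levels. Formaldehyde does link proteins to each other, and ordinary fixation recovers ERα coactivators at these kinds of sites, so I expect a modest signal that is still measurable. I would add a DSG prefixation only if the tethered sites were blank while a direct GR site worked.

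I also wonder whether MDA-MB-468 could be blank simply because its GR doesn't respond. That would take a near-total failure in a GR-positive line given a near-saturating dose of dexamethasone, which seems unlikely, and running an FKBP5 response element on the same DNA would settle it. The lines differ in more than ERα, including which enhancers are open, so I would treat this comparison as support and put most weight on the estradiol dependence within MCF-7.

In MCF-7, then, I expect GR signal near IgG with ethanol, estradiol alone and dexamethasone alone, and clear enrichment at all three regions only with both hormones. Its size may differ between regions and will probably be below that at a direct GR site. Residual ERα activity after deprivation could give a slight rise with dexamethasone alone, well short of the combination. In MDA-MB-468, I expect background at all three regions under all four treatments, while FKBP5 should be enriched in both lines whenever dexamethasone is present.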